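Have you ever spoiled something by making sure of it? People who fold DNA into tiny shapes often cool the mixture for days, although folding can finish within hours. The additional warmth mainly produces clumps, probably because completed shapes stick together.

Polymer chemists meet similar trouble when joining chains with a short, two-ended linker. A generous excess makes the material soften at a lower temperature, probably because linkers curl into rings and waste attachment sites. The chemistry differs, but both processes have a point beyond which more treatment costs product. That brings me to your schedule.

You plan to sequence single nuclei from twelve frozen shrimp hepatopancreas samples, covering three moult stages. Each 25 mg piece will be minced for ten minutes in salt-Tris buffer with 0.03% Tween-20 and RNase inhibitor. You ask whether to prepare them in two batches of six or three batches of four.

Either schedule assumes that thorough treatment means plentiful product, which fails if the work is finished early. Here it is, since this tissue gives up its nuclei on thawing in buffer. Your long mince resembles the needless days of cooling, and Tween the surplus linker. It can ruin the preparation, probably by acting on bare nuclei, so you could lose every replicate however you group them. Don't count on the inhibitor for protection.

Unlike the linker, your detergent can go entirely. Thaw each piece in cold, detergent-free buffer, mince for one minute, pipette for another, and strain at 40 µm and then 20 µm. Since the evidence is only qualitative, check spare tissue for intact nuclei first. Then run three batches of four, with every stage in each batch, and allow no time for lysis incubation.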